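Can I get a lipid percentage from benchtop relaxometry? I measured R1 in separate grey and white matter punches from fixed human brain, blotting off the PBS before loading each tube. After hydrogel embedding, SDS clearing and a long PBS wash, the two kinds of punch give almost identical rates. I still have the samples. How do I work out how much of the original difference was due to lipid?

The usual calculation credits all lost contrast to lipid, but cleared punches can swell to roughly triple their volume, diluting whatever remains. PBS does not fully undo that.

Soak yours in 47.5% 2,2′-thiodiethanol (TDE) until size and R1 settle, check that they are near their original volume, and remeasure. Contrast may partly return. With C as white minus grey R1, report 1 − C(after)/C(baseline) for both media. Neither is a pure lipid percentage. Evidence for recovery is slim, and TDE itself affects relaxation and contributes signal, so measure the medium alone too.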